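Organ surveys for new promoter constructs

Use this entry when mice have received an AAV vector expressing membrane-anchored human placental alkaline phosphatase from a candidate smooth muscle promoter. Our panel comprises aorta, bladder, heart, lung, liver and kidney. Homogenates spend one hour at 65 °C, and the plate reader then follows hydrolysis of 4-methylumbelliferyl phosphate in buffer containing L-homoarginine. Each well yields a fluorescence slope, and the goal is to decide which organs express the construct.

Most people first subtract the buffer blank and call the remainder reporter. However, mouse kidney can retain high endogenous activity under these conditions, making a selective promoter look leaky. Regard a high kidney value as probable background until the following checks show otherwise.

1. Process the full panel from several vehicle-injected mice alongside the treated samples. Neither buffer nor another organ can show what kidney contributes by itself.

2. Fix part of each organ before homogenizing the rest. Stain it whole and in sections, with vehicle tissue and a known positive, to obtain an independent readout.

3. Convert slopes to enzyme amounts with placental phosphatase standards, and divide by protein so that samples are comparable.

4. Calculate each organ's treated mean minus its vehicle mean, with a confidence interval. The interval matters because large, variable background can hide weak expression.

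5. Judge kidney on both readouts. Accept expression only when an excess over vehicle is supported by staining or reporter mRNA. When both groups are similarly high and staining is negative, call the activity background, remove kidney from specificity comparisons, and record why.

6. Report kidney as unresolved if those controls are unavailable, because the reading alone neither proves nor rules out expression. Continue to take signals seriously in organs whose vehicle values are low.

7. Test silent organs, particularly liver, for vector genomes by qPCR. Silence supports promoter restriction only where the vector arrived.

8. Restrict conclusions to the capsid, route and dose used, since different delivery can reveal expression elsewhere.

The evidence for this background comes from small groups of male C57BL/6 mice, and its size and source enzyme are not established. It needs no vector, so expect it with any capsid or route, and measure it again whenever the strain, species or assay changes.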